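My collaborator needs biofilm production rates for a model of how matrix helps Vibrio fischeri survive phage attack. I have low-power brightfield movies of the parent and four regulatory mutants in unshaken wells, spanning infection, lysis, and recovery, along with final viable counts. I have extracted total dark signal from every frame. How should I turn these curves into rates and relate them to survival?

Check what the curves measure before fitting them. Poor matrix producers can clump after lysis, inflating their apparent rates and distorting any relationship with survival. That observation comes from another Vibrio, so film your own matrix-synthesis knockout with and without phage. If it develops oversized clumps, cap object area to exclude them while keeping parental colonies, and reprocess every movie identically. Where size cannot distinguish them, use matrix labeling. Once independent infected knockout wells read near zero and a stain supports the strain order, fit the slopes and compare them with survival.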